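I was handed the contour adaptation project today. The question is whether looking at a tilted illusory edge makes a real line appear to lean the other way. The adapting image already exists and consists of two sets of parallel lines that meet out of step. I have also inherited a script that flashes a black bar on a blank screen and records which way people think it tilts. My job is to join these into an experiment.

If I simply join them, the surrounding lines vanish at test. That background change could hide real transfer, even with average luminance equated, so I could not interpret a null. I will put the bar among the same lines, made continuous so that no illusory edge survives, and placed midway between their former positions. Blank gray and orthogonal lines will be my mismatched comparisons. For each background I will subtract unadapted from adapted subjective vertical, then compare those shifts within each person. The evidence is thin, so I need my own estimate of the benefit.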